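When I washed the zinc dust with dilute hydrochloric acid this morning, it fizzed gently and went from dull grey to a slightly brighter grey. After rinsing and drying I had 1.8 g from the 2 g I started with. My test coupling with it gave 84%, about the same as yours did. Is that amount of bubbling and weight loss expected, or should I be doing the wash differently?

Yes, both are expected, and I wouldn't change the wash. The acid strips off the dull oxide coating, which is why the dust brightens, and the fizzing is hydrogen from a little of the metal dissolving. Losing 10% is ordinary, between what dissolves and the fines that escape during rinsing. Most importantly, your 84% coupling shows that the zinc is working as it should.

For consistent batches, keep the acid contact to a minute or two, since longer mostly costs you metal. Rinse promptly with water, then ethanol or acetone, then ether, and dry under high vacuum. Store it under argon or nitrogen, and rewash if it has sat for a few weeks or couplings become slow to start.

Do the wash in the hood, away from flames, and don't pull air through the dry cake for long, because activated zinc can heat up. For the same reason, keep zinc-coated filter papers out of the ordinary bin and follow your lab's procedure for reactive metal waste.

You can go ahead and use this batch.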